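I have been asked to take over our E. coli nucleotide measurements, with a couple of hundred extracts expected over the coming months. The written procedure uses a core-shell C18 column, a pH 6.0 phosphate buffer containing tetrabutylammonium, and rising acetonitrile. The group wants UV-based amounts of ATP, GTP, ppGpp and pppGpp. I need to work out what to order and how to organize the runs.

The natural first move is to stock spare columns and swap one in whenever a peak goes bad. That could be expensive. There is core-shell C18 packing on which ppGpp breaks into overlapping sharp and flat portions within 30–50 runs, although the column is reported to manage around 250.

Washing with 50 mM EDTA at pH 8.0 restores that peak, so I will look up our pH limit and schedule washes, provisionally 20–25 injections apart. Mostly water must go through before and after, or EDTA may precipitate in the acetonitrile.

Ours may behave differently, so I will save a new-column ppGpp trace and compare a freshly thawed standard every ten injections. If it distorts, I wash, re-equilibrate and reinject. Even if it stays distorted, I only need a replacement when ATP and GTP deteriorate too.

None of this gives me trustworthy ppGpp or pppGpp amounts. Those need their own anion-exchange run, and even that will miss basal pppGpp, which I must tell the group. I am ordering EDTA and a strong anion-exchange column.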